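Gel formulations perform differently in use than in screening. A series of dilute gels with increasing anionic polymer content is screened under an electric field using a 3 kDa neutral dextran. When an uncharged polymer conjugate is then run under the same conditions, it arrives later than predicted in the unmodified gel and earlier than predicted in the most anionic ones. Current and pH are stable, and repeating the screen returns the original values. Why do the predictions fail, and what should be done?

Most likely the screening dextran isn't reporting the same thing as the conjugate. Even in dilute gels, a neutral tracer's mobility can depend on its size, and anionic polymer can reverse that dependence. Assuming the conjugate is larger, the network hinders it more, making it late in the unmodified gel. Adding anionic polymer may swell the gel or disrupt crosslinking and ease that hindrance, while larger molecules may be confined to wider, faster pores and outrun a small marker. The mechanism is unconfirmed and the reversal may not hold in every gel, so check it in yours. Repeating the screen only shows that the bias is reproducible.

The other candidate is residual charge on either probe, often from its dye. Alone, this would give a roughly constant mobility offset, so it needs a second effect to explain the reversal. Check both by free-solution electrophoresis against a neutral marker.

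Run dextran and conjugate together, with different labels, in the unmodified, middle and most anionic gels, and include a dextran matching the conjugate's hydrodynamic radius. Measure swelling too. Compare band centres, since diffusion makes a small probe's first arrival misleadingly early when flow is weak. Calculate the mobility ratio between gels separately for each probe, because size effects need not cancel. If the matched dextran follows the conjugate, size is the explanation and you can rescreen with that. Tailing or incomplete washout points instead to binding, which the anionic polymer may suppress.

If no surrogate matches, use the dextran only for shortlisting and choose the formulation with the conjugate itself.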